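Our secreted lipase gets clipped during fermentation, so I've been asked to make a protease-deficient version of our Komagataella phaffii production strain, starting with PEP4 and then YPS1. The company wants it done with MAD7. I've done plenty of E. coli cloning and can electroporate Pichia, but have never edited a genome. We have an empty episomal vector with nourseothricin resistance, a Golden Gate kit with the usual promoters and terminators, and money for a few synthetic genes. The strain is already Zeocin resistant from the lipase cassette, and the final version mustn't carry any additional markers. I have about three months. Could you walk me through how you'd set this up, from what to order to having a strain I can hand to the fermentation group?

Order two differently human-codon-optimised MAD7 genes with a C-terminal nuclear localisation signal from K. phaffii Set7. The usual SV40 signal or Pichia codon optimisation can leave MAD7 barely editing. Add three ribozyme-flanked guides per target (TTTV PAMs, 21 nt spacers), and donor and screening primers. Confirm MAD7's commercial terms now.

In weeks 1 to 4, assemble MAD7 and each guide under separate constitutive promoters in your vector. The best pairing can vary, so test both genes with each signal against GUT1, scoring about 48 colonies each for poor growth on glycerol.

In weeks 5 to 9, use the winner to delete PEP4, then YPS1. Electroporate about 500 ng plasmid with 1 µg donor, recover for three hours and select on 100 µg/ml nourseothricin. Screen 24 colonies with primers outside the arms, switching guides if none are edited. Cure each round by drug-free passaging, confirming nourseothricin sensitivity.

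Finally, sequence both loci and compare lipase copy number, growth, titre and clipping with the parent. Hand over three frozen clones, keeping the single mutant, which may grow better.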